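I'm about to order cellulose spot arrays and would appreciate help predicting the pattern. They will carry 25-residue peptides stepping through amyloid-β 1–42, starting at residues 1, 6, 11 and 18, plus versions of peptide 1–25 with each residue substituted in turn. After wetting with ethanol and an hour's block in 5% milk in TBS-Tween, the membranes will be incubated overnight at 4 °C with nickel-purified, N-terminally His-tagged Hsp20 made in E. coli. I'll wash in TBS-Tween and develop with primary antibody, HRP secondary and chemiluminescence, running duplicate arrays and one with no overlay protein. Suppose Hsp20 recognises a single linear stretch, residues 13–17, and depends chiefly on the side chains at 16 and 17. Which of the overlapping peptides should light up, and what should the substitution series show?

Your four peptides will be 1–25, 6–30, 11–35 and 18–42. The first three contain all of residues 13–17, HHQKL, while the last contains none of them.

One concern is capture through the His tag or a sticky peptide surface, which the no-overlay membrane wouldn't reveal. The tag could in principle share a metal ion with His13 and His14, but that needs appreciable nickel carried through purification and still available in 5% milk. Milk supplies roughly 15 mg/mL of protein, mostly metal-binding casein, against perhaps 10 µg/mL of probe. That roughly thousandfold excess, together with Tween, should suppress both metal bridging and general adsorption. Your layout also checks for them: hydrophobic sticking should favour 18–42, and metal bridging should depend on the histidines more than on Lys16 and Leu17.

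The other consideration is saturation. A spot carries roughly nanomoles of peptide, comparable to all the Hsp20 in a few millilitres of overlay, but only a small fraction will be accessible and occupied, so serious probe depletion is unlikely. The high local density does help a multimeric probe survive washing, and it can make a modest affinity loss look like no change. Losing a principal side-chain contact, plausibly a tenfold or greater effect, should still show on an unsaturated exposure.

I would expect 1–25, 6–30 and 11–35 to light up, though not necessarily equally, with 18–42 and the no-overlay array near background. In the substitution series, replacing Lys16 or Leu17 should greatly weaken or abolish the spot. Changes at 13–15 should have smaller effects or none, and those elsewhere should look much like the parent peptide. The overlaps alone will only point to the shared stretch 11–25, with its N-terminal part required, so the substitutions will provide the fine mapping.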